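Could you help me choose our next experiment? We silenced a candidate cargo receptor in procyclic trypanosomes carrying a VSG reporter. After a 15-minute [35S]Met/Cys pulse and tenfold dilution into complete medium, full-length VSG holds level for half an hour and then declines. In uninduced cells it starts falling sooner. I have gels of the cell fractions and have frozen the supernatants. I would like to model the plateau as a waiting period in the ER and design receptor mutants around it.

Hold off on the mutants until you know whether the plateau survives a translation block. Some VSG-expressing procyclic RNAi lines keep incorporating label for as long as half an hour after dilution. Synthesis can then offset transport and imitate a waiting period. Evidence on how widely this happens is thin.

First, immunoprecipitate your frozen supernatants and add the released signal to the matching full-length signal. A growing sum points to ongoing labeling.

Next, chase induced and uninduced cells in warm medium with or without cycloheximide already added. Test 10–100 µg/mL final, collecting both fractions at 0, 5, 10, 20 and 30 minutes and chilling each at once. If the drug-free sum climbs, adopt the lowest dose that flattens it for both cultures. Otherwise, keep your present chase.

Then run three biological replicates for four hours, checking that the drug leaves the later decay rate similar. If the plateau disappears, fit F(t) = exp(−kt) and compare half-times, ln(2)/k. A plateau that persists with a constant sum deserves modeling, although this assay alone cannot place it in the ER.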